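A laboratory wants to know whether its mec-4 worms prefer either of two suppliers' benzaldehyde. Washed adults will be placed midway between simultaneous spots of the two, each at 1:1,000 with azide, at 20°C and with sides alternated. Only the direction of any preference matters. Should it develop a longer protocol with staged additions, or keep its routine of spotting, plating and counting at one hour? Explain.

Model answer. An impaired strain is being given an ordinary time limit, which can make delay pass for incapacity. Thus the channel polycystin-2 seems silent in frog oocytes after three days, although it yields current after seven. Washed mec-4 worms clump for about 15 minutes, probably understating their chemotaxis against wild type, which is why that comparison calls for dispersal before odorant is added.

To mislead, however, the delay must fall more heavily on one side of the comparison. Here both sides are spots of the same odorant, ageing together on one plate and sampled by the same worms. Clumping may well reduce arrivals, but it gives neither supplier a head start.

The laboratory should keep its routine, count both spots at one hour, and see whether either consistently wins across replicate plates.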